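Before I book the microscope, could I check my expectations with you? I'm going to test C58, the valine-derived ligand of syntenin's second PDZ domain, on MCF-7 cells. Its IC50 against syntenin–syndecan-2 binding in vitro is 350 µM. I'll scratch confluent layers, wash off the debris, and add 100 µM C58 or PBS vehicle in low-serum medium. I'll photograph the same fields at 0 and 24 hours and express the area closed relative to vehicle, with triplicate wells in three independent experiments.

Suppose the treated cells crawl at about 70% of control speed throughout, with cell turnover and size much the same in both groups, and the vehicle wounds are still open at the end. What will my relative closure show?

The area closed is the length of wound in your field multiplied by how far the two edges advance. With the same field size and the same 24 hours, it should scale with crawling speed. Division, death or spreading could blur that relationship, but you've taken turnover and size to be alike, and low serum limits growth anyway. The vehicle wounds are still open, so the controls haven't hit a ceiling that would let the treated cells catch up.

I did pause at 100 µM being below the 350 µM IC50. Simple competition would give only roughly 20% inhibition of binding, but that needn't translate proportionally into migration. It bears on whether you get the slowing you've supposed, and doesn't alter how that slowing reads out.

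If vehicle wells close, say, 60% of the starting gap, comparable treated wounds would close about 42%. Allowing for ordinary scratch-to-scratch scatter, your relative closure should be about 0.7, or 30% less than vehicle.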